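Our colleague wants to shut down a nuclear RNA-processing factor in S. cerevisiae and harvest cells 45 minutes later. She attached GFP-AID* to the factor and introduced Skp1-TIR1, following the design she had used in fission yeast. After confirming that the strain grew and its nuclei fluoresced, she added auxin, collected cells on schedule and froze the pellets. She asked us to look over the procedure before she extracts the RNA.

The receptor is the main concern, because those pellets may still contain much of the factor. Tethering Skp1 sounds as though it should improve ligase assembly, but its benefit in fission yeast does not reliably transfer. In S. cerevisiae at moderate expression, the fusion needs roughly two hours for nuclear clearance, while plain TIR1 needs about twenty minutes. Plain TIR1 also removes around a third of the protein before induction, which the fusion largely avoids. She should blot a pellet for the remaining factor and then proceed as follows.

First, she should build a plain TIR1 strain as the leading candidate for her 45-minute harvest. Both receptors belong under the same medium-strength promoter, since strong expression promotes leak.

Second, she should confirm that the tagged terminus is dispensable. If basal loss is troublesome, N-terminal Cup1-AID* may reduce it, although other caps cannot be assumed equivalent.

Third, she needs the same tagged factor in a strain lacking any receptor. With background-subtracted fluorescence and no auxin, leak = 1 − F(receptor)/F(no receptor). This control separates the receptor's effect from the tag's.

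Fourth, she should give all three strains 1 mM NAA in early log phase and plot F(t)/F(0). The control reveals dimming unrelated to the receptor. Readings should begin a few minutes apart and extend to three hours, especially if there is a cytosolic pool, which tends to clear later.

Fifth, she should compare factor abundance and RNA processing in tagged and untagged cells without auxin. Normal growth can conceal a defect, even with the fusion.

She should then adopt the least leaky design that clears by 45 minutes. The timings above come from limited GFP reporter work and have no established mechanism, so her own time course takes precedence.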